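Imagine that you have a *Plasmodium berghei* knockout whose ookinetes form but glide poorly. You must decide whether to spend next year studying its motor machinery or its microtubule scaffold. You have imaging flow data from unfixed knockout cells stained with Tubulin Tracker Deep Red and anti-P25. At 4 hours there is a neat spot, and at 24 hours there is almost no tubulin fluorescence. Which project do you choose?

Fluorescence records where a dye has gained access as well as where its target lies. Access changes as this parasite develops. A young zygote lets the tracker in, whereas a normal ookinete, with some 60 microtubules under its pellicle, stays nearly dark. Wild type would probably give you the very same result, so you cannot choose yet.

Here is how to get data that bear on the decision. Grow wild type beside the knockout. Supplement PBS with 2 mM HEPES, 2 mM glucose, 0.4 mM sodium bicarbonate and 0.01% BSA, and use it until staining is finished. Pass the harvested cultures through a 26-gauge needle to separate clumps, and hold back some of each as an untreated control.

Now comes the step to underline. Expose the 24-hour cells to L-α-lysophosphatidylcholine at 250 µg/mL for 2 minutes, and wash. This partially permeabilizes them. Your 4-hour cells do without it.

Add the tracker at 1:2000 with Cy3 anti-P25, and allow 45 minutes at room temperature. Resuspend in Dulbecco's PBS lacking calcium and magnesium, strain through 40 µm mesh, and acquire. Select on P25, then circularity and aspect ratio, leaving tubulin out of the gating.

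Examine wild type first. Has treatment revealed a peripheral array that the control lacks? You need to see that yourselves, because the evidence is qualitative and not every laboratory finds the same thing. If few cells respond, try other concentrations and times, keeping the mildest that yields signal with normal shape.

Only a subset will stain, so state that fraction for each line and compare the stained cells. Normal-looking arrays make the motor project more attractive. Abnormal ones favor the scaffold, once electron microscopy or fixed-cell immunofluorescence agrees. Finally, measure gliding on separate cells, since we do not know whether motility survives this treatment.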